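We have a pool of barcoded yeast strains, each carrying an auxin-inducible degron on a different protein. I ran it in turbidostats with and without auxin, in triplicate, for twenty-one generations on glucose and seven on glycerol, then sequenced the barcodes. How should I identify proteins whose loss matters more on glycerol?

The usual instinct is to compare depletion per generation, yet barcodes that stop falling would then look falsely glycerol-specific. Check whether glucose log2 fold changes are triple glycerol's throughout. If not, estimate each strain's doublings: n = m + log2((x + 0.5)/b), with m generations, x auxin-treated counts per million and b the matching untreated mean. Jointly normalize every treated sample with cyclic LOESS. Convert the resulting n* into b × 2^(n* − m), rescaled to original depth and rounded. Then test medium-by-exposure interactions, coding exposure as treated generations if the threefold slope persists, or treated/untreated if it approaches one. This approach is unbenchmarked and gives relative scores, so regrow candidates separately.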